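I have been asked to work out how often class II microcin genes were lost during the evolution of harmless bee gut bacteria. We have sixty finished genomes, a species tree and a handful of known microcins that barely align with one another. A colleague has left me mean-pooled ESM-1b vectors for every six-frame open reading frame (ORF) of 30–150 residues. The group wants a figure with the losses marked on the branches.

First I must rank the ORFs by Manhattan distance on the unscaled vectors, summing |qᵢ − xᵢ| over all coordinates for query q and ORF x. Euclidean would serve too. My habit is cosine, but among tens of thousands of ORFs it can bury a true microcin for every query I own, possibly because it ignores vector length. Those misses would appear on my tree as evolutionary losses. I should also make sure my colleague did not normalize the vectors, as that would turn Euclidean ranking back into cosine.

The support for this is narrow and experience elsewhere is mixed, so I will test my exact pipeline. With self-matches removed, known microcins should find each other within the top five against an entire genome.

Then I will take ORFs that several queries place first or second, clear of the rest, and look for a double-glycine-type leader and nearby export genes. In apparently empty genomes I will search separately for the peptidase-containing ABC exporter. Wherever it turns up, I will score the genome as unresolved before reconstructing losses.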